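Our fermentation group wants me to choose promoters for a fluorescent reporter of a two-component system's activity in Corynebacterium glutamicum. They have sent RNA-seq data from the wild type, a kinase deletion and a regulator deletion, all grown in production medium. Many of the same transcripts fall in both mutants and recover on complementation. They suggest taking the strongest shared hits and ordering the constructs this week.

My reporter will be useful only if its promoter really depends on this system, and the overlap does not establish that. Both mutants contain a protein separated from its partner, which could disturb transcription through inappropriate phosphorylation. Even a strong shared change might vanish once both proteins are gone. Recovery on complementation offers no protection, since it also reunites the pair.

I will hold the order and make an unmarked, in-frame double deletion. Then I will profile it in production medium together with the wild type, the singles and their complemented versions, keeping vectors matched and expression near native.

My shortlist will come from genes that differ between the double and wild type and recover when both genes return. Hits found only in the singles get set aside as possible side effects, though I will call a transcript unaffected only if its confidence interval excludes a meaningful change.

There is too little evidence to predict how many candidates will drop out. Checking now could spare us a reporter that tracks some other pathway.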